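After prolonged running, the carbohydrate in flavoured milk recovery drinks is incompletely absorbed, even in athletes without known lactose intolerance. Bowel symptoms are common but vary widely: some people have none, and some get diarrhoea. The usual rehydration formula, retention = (intake − urine)/intake, counts stool water as retained. It therefore overestimates retention, and a crossover design cancels this error only if stool water losses are equal between drinks.

Compared with an equal volume of ordinary chocolate milk (1.2 g/kg carbohydrate), a concentrated milk supplement (2.2 g/kg) causes more malabsorption but roughly 130 ml less urine over four hours. It looks better by the formula, without a detectable advantage in body water or plasma markers. It may also increase stool loss, though the evidence is thin, and whether this cancels its urine advantage is not established.

Unabsorbed carbohydrate holds water in the bowel. Concentration is one possible explanation for the difference between these drinks, but lactose dose or another ingredient could be responsible. Whether exercise worsens the malabsorption is unknown.

Whatever the cause, record each person's bowel movements, their consistency and their approximate mass throughout urine collection, counting no movement as zero. Then check whether the drink that gives less urine gives enough extra stool to offset that saving.

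To detect malabsorption, a workable protocol is to provide meals low in fermentable carbohydrate for 24 hours beforehand and throughout the trial. Record breath hydrogen and symptoms at baseline and every 30 minutes for four hours of recovery. A hydrogen rise past 10 ppm signals malabsorption but does not measure water loss. Hydrogen peaks and bowel symptoms increase around three to four hours into recovery, so ask about later diarrhoea too.

If the aim is less malabsorption, choose ordinary chocolate milk over the supplement. Expect about half the peak hydrogen and, with meals otherwise the same, similar next-day running performance, at the cost of more urine. Don't count on fewer symptoms, since diarrhoea occurs with both.

These effects hold for mild dehydration in temperate conditions, with the drink taken in three portions 10 minutes apart. Lactose-free or non-dairy drinks, heavier dehydration and slower drinking remain open cases, so check stool there too.

Trust a urine-based ranking when water intake is matched and any extra stool on the winning drink is small beside its urine saving. If the extra stool rivals that saving, report the ranking as unresolved unless you can measure and subtract stool water. Without stool records, report retention as an upper bound.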